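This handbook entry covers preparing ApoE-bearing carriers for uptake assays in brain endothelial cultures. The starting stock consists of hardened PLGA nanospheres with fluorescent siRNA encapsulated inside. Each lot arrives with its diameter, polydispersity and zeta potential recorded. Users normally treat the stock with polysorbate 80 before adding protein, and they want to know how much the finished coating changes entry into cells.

Whether a surfactant precoat is appropriate depends on the kind of particle. Electrostatic siRNA polyplexes can lose their uptake after polysorbate 80 despite normal size and charge. These nanospheres are solid, so the usual procedure applies.

1. Precoat with polysorbate 80, because it helps anchor ApoE on solid surfaces.
2. Incubate with ApoE so that the protein adsorbs.
3. Pellet and wash the spheres, since leftover protein could compete for receptors.
4. Measure uptake beside uncoated spheres at an equal dose, which shows what the coating contributes.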